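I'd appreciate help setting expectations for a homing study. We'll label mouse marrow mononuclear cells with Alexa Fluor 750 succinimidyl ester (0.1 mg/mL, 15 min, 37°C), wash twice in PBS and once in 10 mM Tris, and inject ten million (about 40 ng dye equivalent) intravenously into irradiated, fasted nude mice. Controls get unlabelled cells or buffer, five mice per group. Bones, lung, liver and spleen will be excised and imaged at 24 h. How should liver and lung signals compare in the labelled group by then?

Intravenously injected cells meet the lung capillaries first, so the lungs are bright in the first minutes to hours. Marrow mononuclear cells are small and deformable, however, and most pass through or are cleared well before 24 h. They then collect in liver, spleen and marrow. The liver is large, receives a great deal of blood and retains both intact cells and damaged ones taken up by Kupffer cells.

Could free dye create a liver signal on its own? The whole inoculum carries about 40 ng, roughly 30 pmol, and after three washes only a small fraction of that should be unbound. Tris and hydrolysis inactivate the remaining ester, so it won't label host tissue. Unbound Alexa Fluor 750 is sulfonated and very water-soluble, and it should leave mainly in the urine within hours, as should small dye-bearing fragments released later. To reverse the ranking, much of the label would have to come free and then stay selectively in the liver, which is not how this dye should behave.

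Expect the liver to be clearly brighter than the lungs at 24 h, probably severalfold in total background-subtracted signal as a rough estimate, with a smaller gap per unit area. The liver should stand well above both control groups, reflecting donor cells retained or cleared there, while the lungs should have fallen to a weak signal near or modestly above background.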